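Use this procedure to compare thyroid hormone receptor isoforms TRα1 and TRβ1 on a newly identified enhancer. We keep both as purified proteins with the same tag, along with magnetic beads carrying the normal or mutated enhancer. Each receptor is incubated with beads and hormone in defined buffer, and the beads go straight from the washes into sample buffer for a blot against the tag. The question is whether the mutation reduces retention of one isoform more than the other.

Use matched molar inputs. Separate input optimization matters when a DNA-bound factor must capture coactivators from extract, because their recovery can fall as factor rises and can peak at different inputs for different isoforms. This procedure has no extract or recruitment step, and it measures the receptor itself, so the ordinary matched comparison is appropriate.

1. Convert both stock concentrations to molarity, because equal masses of different-sized proteins contain different numbers of molecules.
2. Apply the same concentration series of each isoform to both enhancers. Include subsaturating concentrations, because saturation can hide weakened binding.
3. Include beads without DNA, so that you can subtract receptor sticking to the support.
4. Keep DNA amount, hormone, volume, time and washes identical, since these can affect retention.
5. Blot within the linear detection range, so that band intensity tracks the amount recovered.
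6. Divide the corrected mutant signal by the corrected normal signal at each input. Compare isoforms across three independent experiments to judge reproducibility, and call the result relative retention, because washing disturbs equilibrium.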